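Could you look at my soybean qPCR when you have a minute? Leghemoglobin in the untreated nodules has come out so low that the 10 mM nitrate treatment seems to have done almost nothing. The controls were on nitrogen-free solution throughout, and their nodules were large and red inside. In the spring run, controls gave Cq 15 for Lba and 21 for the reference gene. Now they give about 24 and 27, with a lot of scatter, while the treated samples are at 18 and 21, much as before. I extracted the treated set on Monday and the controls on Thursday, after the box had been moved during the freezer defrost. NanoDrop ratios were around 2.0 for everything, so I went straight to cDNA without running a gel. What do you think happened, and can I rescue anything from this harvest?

Your control RNA most likely degraded, probably because the nodules thawed during the defrost. The reference is six cycles late as well, and red nodules should have abundant Lba transcript. NanoDrop ratios cannot detect degradation. A bad Thursday extraction or reverse transcription is also possible, and more recoverable.

1. Run control and treated RNA on a gel or Bioanalyzer. Smeared or missing rRNA bands in the controls would confirm degradation.
2. If the RNA is intact, remake the cDNA alongside a treated sample, including a tenfold RNA dilution. That should cost about 3.3 cycles. A much smaller shift indicates inhibitors, so clean up the RNA on a column.
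3. If it is degraded, extract any remaining control nodules with fresh reagents. If those are degraded too, the controls are lost. Normalizing won't rescue them, since Lba shifted three cycles more than the reference.

Your treated samples look usable. Against the spring controls, they suggest roughly eightfold repression, so the nitrate probably worked, but that comparison is only provisional. For publication without recovered controls, repeat both groups together.

Next time, split each sample between two tubes, move boxes on dry ice, and mix treatments within each extraction batch.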